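An adult watches someone search a grid for rewards, and then picks exactly the same squares, even the empty ones. Hiding the demonstration makes a minority do this, for reasons unknown. Averaged with everyone else, their distinctive strategy resembles mild, general forgetting.

Cells on fluorescent gelatin digest spots underneath themselves and farther away, the latter probably by releasing protease in vesicles. Distant digestion can change far more than local digestion, and a pooled count understates it. Both summaries blur a concentrated change by mixing it with something steadier.

**Exercise**

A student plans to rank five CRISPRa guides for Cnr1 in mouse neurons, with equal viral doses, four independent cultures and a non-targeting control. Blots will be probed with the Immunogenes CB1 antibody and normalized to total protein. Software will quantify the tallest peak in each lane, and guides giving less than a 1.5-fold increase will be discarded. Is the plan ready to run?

**Solution**

A lane, like a group of searchers or a field of spots, contains parts that may behave differently. Taking the tallest peak resembles counting only beneath the cells: it can omit the changing part entirely. Good guides could all be discarded, so the plan needs revising.

With this antibody, the dominant band near 33 kDa can remain flat while a faint band near 45 kDa rises two- to fivefold. Both depend on the gene, but that doesn't oblige both to increase. Summing is a poor repair, since doubling a band that holds 20% of the signal yields just 1.2-fold.

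Because labs have had mixed results, the student should first check the pattern with a guide known to raise the mRNA. She should prespecify the 45 kDa band for ranking, keep each band within its linear range, and report their fold changes separately.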